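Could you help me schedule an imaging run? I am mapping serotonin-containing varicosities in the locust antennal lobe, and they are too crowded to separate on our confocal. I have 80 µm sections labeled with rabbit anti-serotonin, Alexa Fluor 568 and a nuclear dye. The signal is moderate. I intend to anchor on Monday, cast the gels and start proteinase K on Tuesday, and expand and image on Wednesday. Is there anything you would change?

Move the microscope booking back by at least four days, and use that time for another round of both antibodies. Moderate labeling can become very weak once processing has removed some dye and swelling has spread the rest through thirty-odd times the volume. Although proteinase K cuts proteins, useful binding sites can survive a night in it.

Keep Monday and Tuesday as planned, digesting at 8 U/ml at room temperature. On Wednesday, rinse out the enzyme with PBS and return the gels to anti-serotonin, using the same dilution and time as before. Wash, give them two days in secondary at 1:250 and 4 °C, and wash again. Only then expand, with six water changes of 15 minutes each.

Support for this is qualitative and comes from bee brain, so pilot your antibody first. From one locust, prepare gels with no repeat, secondary alone repeated, and both antibodies repeated, plus one that never sees primary. Compare background-subtracted means at equal settings and depths, each multiplied by its linear expansion factor cubed. Keep the repeat if it adds specific signal.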